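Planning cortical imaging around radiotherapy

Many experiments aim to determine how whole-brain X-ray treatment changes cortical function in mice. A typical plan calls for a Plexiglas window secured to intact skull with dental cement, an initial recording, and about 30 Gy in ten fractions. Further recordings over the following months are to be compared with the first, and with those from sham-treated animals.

This sequence exposes the window to radiation, which can reduce its optical quality. The effect is documented only anecdotally, and its origin remains open. It matters because optical deterioration can be read as cortical change, and sham animals carry no irradiated window with which to correct it.

Unless images are needed before, during or immediately after treatment, irradiate first and implant later. Assign age-matched mice randomly to radiation or sham treatment, and image at equal animal and window ages. This order permits recordings at one, two and three months, although it has not been proved superior to other designs. Continue checking clarity, since the skull itself might be affected.

Where early images are essential, validate the preparation in a few implanted mice. Give half the complete course and half matching anesthesia alone. Measure visible clarity, reflectance and vessel sharpness at constant settings, beforehand and throughout the intended follow-up. When both groups remain clear, implant first. When both deteriorate alike, improve the preparation. When the irradiated group deteriorates more, implant after treatment and use separate controls.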